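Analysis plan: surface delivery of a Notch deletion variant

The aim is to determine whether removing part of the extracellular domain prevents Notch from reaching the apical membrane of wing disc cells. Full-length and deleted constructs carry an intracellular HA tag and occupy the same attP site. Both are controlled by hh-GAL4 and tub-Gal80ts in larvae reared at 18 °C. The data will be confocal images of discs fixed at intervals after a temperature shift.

Time zero will be the end of two hours at 29 °C. We will not wait the conventional six hours or more, because HA can already be detectable in dispersed single cells, and longer induction would blur both cell boundaries and protein age. Further samples will follow 1, 2 and 4 hours of recovery at 18 °C.

Observations will be made on isolated posterior cells exceeding anterior background, located at high magnification in full-depth stacks. Compartment averages will not be used, since they would dilute these cells into an apparent negative. Pulse length will be reduced if positives adjoin and increased if they are absent.

Perinuclear Calnexin-positive puncta at time zero will be classed as normal new protein in either genotype. The full-length control must then progress through Golgi (Golgin84), apical membrane and endosomes (Rab5, Rab7). We will call a delivery defect only if the variant remains internal once the control has reached the surface. A junctional honeycomb is not required. Conclusions will be qualitative, with no claim about responding fractions or small kinetic differences.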